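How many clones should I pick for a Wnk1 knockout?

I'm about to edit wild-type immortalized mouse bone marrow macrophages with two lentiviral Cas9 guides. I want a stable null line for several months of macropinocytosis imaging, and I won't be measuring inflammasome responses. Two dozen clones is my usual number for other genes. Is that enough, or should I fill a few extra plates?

Filling extra plates is the natural first move, but it won't help with that parent. Wnk1 nulls aren't recovered by editing and cloning these cells while their NLRP3 inflammasome works. You would just have more wild types and heterozygotes to genotype. In a version of the line missing NLRP3, ASC or caspase-1, the same procedure gives roughly 20% nulls. Since your imaging can do without the inflammasome, get one of those lines, pick your usual two dozen, and check them by sequencing and western blot.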